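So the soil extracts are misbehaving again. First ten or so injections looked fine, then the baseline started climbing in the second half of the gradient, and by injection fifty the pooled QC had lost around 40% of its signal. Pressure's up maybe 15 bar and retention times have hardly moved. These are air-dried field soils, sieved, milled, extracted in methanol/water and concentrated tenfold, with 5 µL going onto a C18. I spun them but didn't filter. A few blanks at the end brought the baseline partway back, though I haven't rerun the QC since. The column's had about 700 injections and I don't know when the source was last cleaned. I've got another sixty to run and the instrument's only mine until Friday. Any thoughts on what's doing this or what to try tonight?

Most likely, soil organics are accumulating on the column and bleeding off, suppressing ionisation. A fouled source comes next, while 15 bar with stable retention suggests only minor particle buildup.

Tonight, replace any guard and flush to waste with 95% water, acetonitrile, then isopropanol for 30 minutes each, reducing flow for isopropanol. Re-equilibrate and run the QC. If it recovers, the column was responsible. If not, clean the spray shield and cone or capillary inlet and retest, then try a spare column.

For the remaining sixty, dilute three- to fivefold if sensitivity allows, spin hard, divert the first minute and add five minutes of strong wash per run. Inject a QC every six samples. If drift persists, try SPE cleanup, applied to every sample.

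Leave time to rerun the affected extracts under the same conditions, as a 40% loss is hard to correct reliably.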